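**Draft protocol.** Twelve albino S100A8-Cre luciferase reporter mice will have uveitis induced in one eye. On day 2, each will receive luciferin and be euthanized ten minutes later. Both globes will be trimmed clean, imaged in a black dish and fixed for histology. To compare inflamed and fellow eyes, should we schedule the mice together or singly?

**Comments.** Any schedule assumes that the target can be distinguished from its surroundings, and nearby emitters can bury a small source. In living mice this driver shows no reliable difference between eyes, probably because of skin glow, so live work calls for LysM-Cre. Masking needs that tissue in view, however, and you're removing it. Excised inflamed eyes from this line do glow.

Keep your driver, and work singly, because light output changes after death.

1. Stagger injections by the time needed to process one mouse.
2. Image each pair together, at a fixed delay after euthanasia.
3. Compare flux within pairs, counting each mouse as one replicate.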